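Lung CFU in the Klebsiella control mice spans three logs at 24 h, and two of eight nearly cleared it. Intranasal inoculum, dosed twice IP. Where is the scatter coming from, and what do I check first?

The likeliest source is uneven intranasal delivery, with the two low mice swallowing much of their dose. First, plate lungs from four or five mice within an hour of inoculation. Counts should agree within about threefold.

- If they scatter, standardise anaesthetic depth, give 40 to 50 µL slowly, and hold each mouse upright for a minute. Switch to oropharyngeal aspiration if that fails.
- If counts track inoculation order, remix between mice and back-plate before and after.
- If they start tight, the dose may be near the clearance threshold, so pilot three- and tenfold more, and check that colonies are uniformly mucoid.

The IP injections are an unlikely cause unless the low mice could have received active drug. Homogenise whole lungs, since deposition is patchy.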